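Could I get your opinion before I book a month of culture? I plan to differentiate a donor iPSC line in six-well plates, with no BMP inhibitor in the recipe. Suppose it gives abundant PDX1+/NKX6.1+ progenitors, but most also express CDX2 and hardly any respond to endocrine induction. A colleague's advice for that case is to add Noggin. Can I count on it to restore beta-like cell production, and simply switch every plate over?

You can't count on a full rescue, so don't switch every plate. Noggin is the right move for that combination, though. In the protocol where this failure is known, it keeps PDX1 and NKX6.1, lowers intestinal CDX2, and increases both endocrine progenitors and C-peptide+/NKX6.1+ cells. Its effects differ between lines and protocols, and in some, giving it at stage 2 costs you progenitors.

Split one batch of definitive endoderm. Keep half on your original recipe, and give the rest 50 ng/mL Noggin throughout stages 2–4. Don't substitute a short pulse of another inhibitor. In that same protocol, 100 nM LDN193189 during stage 2 alone lowers CDX2 without improving endocrine output.

When stage 4 ends, co-stain PDX1, NKX6.1 and CDX2 against a definitive endoderm negative control, and divide triple-positives by all PDX1+/NKX6.1+ cells. Score NEUROD1 and NKX2.2 in sister wells three days into induction, and take further wells to the end.

Switch if Noggin gives more C-peptide+/NKX6.1+ cells. If CDX2 falls but induction stays poor, work on your induction recipe next.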